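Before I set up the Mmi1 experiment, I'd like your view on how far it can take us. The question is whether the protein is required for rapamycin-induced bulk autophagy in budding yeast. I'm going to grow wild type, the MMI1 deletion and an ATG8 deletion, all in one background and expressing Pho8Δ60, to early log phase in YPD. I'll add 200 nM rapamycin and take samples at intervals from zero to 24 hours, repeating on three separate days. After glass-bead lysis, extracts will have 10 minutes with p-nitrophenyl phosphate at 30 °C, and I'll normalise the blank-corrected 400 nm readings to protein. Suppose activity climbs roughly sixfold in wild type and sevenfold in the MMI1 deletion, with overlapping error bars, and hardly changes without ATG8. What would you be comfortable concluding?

The first thing I notice is the substrate. p-Nitrophenyl phosphate is also hydrolysed by the cytosolic phosphatase Pho13, and you haven't said whether your background lacks it, so some of the 400 nm signal might have nothing to do with autophagy. Could that produce your result, though? It would have to rise severalfold with rapamycin, and then it should rise in the ATG8 deletion too. That strain stays almost flat. Any Pho13 contribution is therefore essentially a steady background, which would shrink the fold changes rather than create them, and I'm happy to let it go.

So the climb reflects Pho8Δ60 being carried to the vacuole and activated there, which is just what you want for bulk autophagy. If Mmi1 were required, its deletion should look like the ATG8 deletion, or at least fall well short of wild type. Instead, it responds fully. You have a shared background, protein normalisation and three separate days behind that, and the time course would reveal a substantial delay that a single late sample could hide.

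What about sevenfold against sixfold? I wouldn't make anything of it. That's a difference of roughly 17%, with overlapping error bars and three repeats, and a slightly lower starting value could easily account for it. I'd plot the activities per milligram of protein alongside the fold changes so people can see the baselines. These numbers don't establish that Mmi1 restrains autophagy, nor do they rule out a modest effect.

I'd be comfortable concluding that Mmi1 is not required for rapamycin-induced bulk autophagy under these conditions, with the deletion reaching about the wild-type level of induction. Keep the wording to rapamycin and bulk autophagy, since that's what you're measuring, and go ahead with the experiment as planned.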